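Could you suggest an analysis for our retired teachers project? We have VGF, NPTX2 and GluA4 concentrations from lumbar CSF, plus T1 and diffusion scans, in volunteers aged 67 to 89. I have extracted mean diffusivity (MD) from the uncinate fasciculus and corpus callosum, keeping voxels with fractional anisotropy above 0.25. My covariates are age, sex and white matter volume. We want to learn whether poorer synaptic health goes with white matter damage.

Both measurements can depend on ventricular size. Bigger ventricles may dilute your proteins and inflate MD through fluid contamination, mimicking your hypothesis despite your threshold and covariates.

Segment the T1 scans, regress ventricular volume on intracranial volume, and save the standardized residual. Fit every protein and tract with and without it, keeping the same volunteers, since one protein's behavior won't predict another's. Report both slopes with confidence intervals. A slope that holds is independent of ventricular size. One that drops substantially cannot be separated from enlargement, though that doesn't prove artifact.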